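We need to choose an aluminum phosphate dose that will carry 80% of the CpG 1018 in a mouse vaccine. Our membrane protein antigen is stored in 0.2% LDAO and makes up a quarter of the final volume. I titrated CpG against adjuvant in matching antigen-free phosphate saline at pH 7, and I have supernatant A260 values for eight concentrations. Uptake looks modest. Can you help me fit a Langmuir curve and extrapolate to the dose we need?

CpG missing from a supernatant has not necessarily bound to aluminum. Your mixture contains 0.05% LDAO, which can take unbound CpG out of solution, probably as a precipitate, even at pH 7 in physiological salt with nothing visible. Since aluminum phosphate and CpG are both negative, suspect this first. Your fit could prescribe extra adjuvant for binding that barely exists.

1. Total the LDAO from every stock to confirm its final concentration.
2. Make replicate aluminum-free CpG samples with no LDAO, the carryover level and the full buffer level, at each intended pH. The detergent-free tube matters most, because a control containing LDAO can lose CpG itself and skew binding either way.
3. Mix for two hours, refrigerate overnight and centrifuge, or follow your actual process.
4. Read supernatants against matched blanks. CpG 1018 in mg/mL equals A260/(25.6 × path length in cm).
5. Divide each concentration by the detergent-free value. If recovery is low, omit components one at a time to identify the cause.
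6. Only where recovery is complete within replicate error, repeat the titration. Calculate the bound fraction as 1 − (supernatant concentration/control concentration), and fit those data.
7. Measure the adjuvant's zeta potential without CpG. Substantial binding to a negative surface deserves another look.

To reach 80%, you will probably need aluminum hydroxide. Try 0.3 mg/mL CpG with 0.75 mg/mL adjuvant in about 2 mM phosphate, adding antigen afterward. Expect nearly complete binding, which seems to protect CpG. Avoid high phosphate, since 200 mM turns this adjuvant negative too.

You could also lower LDAO if the protein stays soluble. However, losses can persist with antigen present even at 0.001–0.004%, so recheck the complete vaccine, fresh and stored.

The evidence is limited to phosphate buffers, labs disagree, and some real adsorption is possible. Let your own recovery measurements decide whether the existing curve is usable.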